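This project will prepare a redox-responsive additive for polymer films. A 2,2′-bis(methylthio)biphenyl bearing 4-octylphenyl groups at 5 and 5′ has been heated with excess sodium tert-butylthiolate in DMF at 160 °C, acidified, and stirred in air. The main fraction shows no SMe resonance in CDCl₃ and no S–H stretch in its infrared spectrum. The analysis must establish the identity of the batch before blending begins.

We will determine sulfur content before assigning an oxidation state. This treatment can eject one sulfur to form mainly a dibenzothiophene, which lacks SMe and SH just as the disulfide does. A strongly downfield, narrowly split signal for the protons ortho to the central bond will flag possible closure. Because the reaction's scope is unknown, accurate mass with gentle ionization will decide. Losses from the precursor of 28.031, 30.047 and 62.019 will indicate dithiol, disulfide and dibenzothiophene, respectively. Sulfur analysis will resolve suspected fragmentation, and only material retaining both sulfurs will advance.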